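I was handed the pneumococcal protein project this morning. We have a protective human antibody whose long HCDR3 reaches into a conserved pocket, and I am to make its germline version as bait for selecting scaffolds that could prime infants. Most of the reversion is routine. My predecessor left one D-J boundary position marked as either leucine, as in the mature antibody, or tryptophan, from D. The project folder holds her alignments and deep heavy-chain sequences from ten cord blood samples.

Infants will each generate their own junctions, and none inherits the one this donor made. Even a perfect reconstruction of that ancestor could therefore give me unrepresentative bait. I should stop treating this as a choice between two residues, because trimming and joining could favor any of the others.

The cord blood gives me unexposed repertoires to ask. I will take the reverted stretch from the D motif to the end of HCDR3, hold its spacing and J end fixed, and leave the marked position open. Mutated D sites can match in either form, and the V-D side can be anything. I will look at our loop length first and broaden only if I find too little.

Then I need counts for all twenty residues, divided by total matches, with one vote per clonotype per baby. Whichever leads goes into the bait. Leucine might bind better, but that could just help poor scaffolds through.

The precedent is only one antibody, so I will recount without each donor in turn, flag thin or close results, and eventually try selected scaffolds on diverse natural junctions.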